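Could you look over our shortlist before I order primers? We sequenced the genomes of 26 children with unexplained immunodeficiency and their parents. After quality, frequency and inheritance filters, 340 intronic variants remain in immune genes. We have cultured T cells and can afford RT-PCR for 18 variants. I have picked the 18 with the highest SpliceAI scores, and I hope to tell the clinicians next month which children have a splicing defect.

That report could list children as having no splicing defect when their best candidate was never tested. Branchpoint disruption can score as low as zero in SpliceAI, so going further down your ranking will not reliably find it.

Return to all 340 variants and run BPHunter, which uses experimental and predicted sites. Retain substitutions and deletions covering a branchpoint or the two preceding bases that score at least 3 out of 10. Lead with whole-motif deletions and changes at the branchpoint or two bases before it, especially where the intron has just one site. Do not penalize poor conservation.

Then mark every variant introducing an acceptor dinucleotide between a branchpoint and its natural acceptor, including weak sites.

Set aside some of your 18 assays for each group, according to segregation and immune phenotype, and protect those places from SpliceAI sorting. Use the rest for your current leaders.

The added yield is uncertain, so first check that known variants of both kinds come through. Order primers for skipping and intron retention, expect many negatives, and report missplicing as evidence that still needs clinical interpretation.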